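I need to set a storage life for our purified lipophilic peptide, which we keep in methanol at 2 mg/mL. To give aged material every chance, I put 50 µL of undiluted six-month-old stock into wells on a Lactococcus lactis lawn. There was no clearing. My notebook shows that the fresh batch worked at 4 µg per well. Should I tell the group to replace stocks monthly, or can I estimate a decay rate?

Neither conclusion follows yet, because you changed dose as well as age. The old sample delivered 100 µg, twenty-five times the original amount. Peptides of this kind can inhibit well at a few micrograms and leave no halo at ten times more, so intact material could give your result.

First, dilute the old stock twenty-fivefold. On one lawn, test 50 µL each of that dilution, neat stock and methanol. If the dilution alone clears, degradation does not account for the blank.

Next, run old and fresh material together from 0.05 to 100 µg at equal volume, using about tenfold intervals and then twofold ones near the peak and both limits. Plot everything, and note where activity starts, peaks and stops. Estimate retained potency only on the rising portions, as the fresh dose divided by the old dose giving the same diameter. A storage life will require that comparison at several ages.

High-dose disappearance rests on slender evidence and may not affect your peptide. The fresh series will tell you.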